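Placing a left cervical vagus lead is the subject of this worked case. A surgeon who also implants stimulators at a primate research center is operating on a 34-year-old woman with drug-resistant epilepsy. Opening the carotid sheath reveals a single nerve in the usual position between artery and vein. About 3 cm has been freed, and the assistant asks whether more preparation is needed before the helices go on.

Leave the epineurium intact and place the helices around the nerve as usual. Opening that covering is justified when the sympathetic trunk has merged with the vagus, as can happen in rhesus macaques, where one cuff may capture both and speed the heart. This patient is human, and her trunk normally lies behind the carotid sheath, away from the exposed nerve. A single cord is therefore the expected finding, and splitting it would needlessly endanger fascicles. Seat the contacts and anchor, provide strain relief, run the standard device diagnostics with cardiac monitoring, and close.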